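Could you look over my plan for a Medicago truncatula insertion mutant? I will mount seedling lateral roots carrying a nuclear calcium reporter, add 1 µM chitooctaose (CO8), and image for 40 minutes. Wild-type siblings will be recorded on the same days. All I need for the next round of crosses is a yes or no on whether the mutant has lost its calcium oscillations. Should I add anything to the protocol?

Your protocol is sufficient. These roots clear about half of the applied CO8 within 10 minutes, which matters when someone reads sensitivity from a dose series. That is when slowing the loss with acetazolamide is useful. You are asking whether a response exists at an ample dose. Wild-type roots oscillate at 10 nM without any inhibitor, and you will apply a hundred times that. Confirm that each root has a good reporter signal and that the siblings respond clearly, then score the mutant with CO8 alone.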